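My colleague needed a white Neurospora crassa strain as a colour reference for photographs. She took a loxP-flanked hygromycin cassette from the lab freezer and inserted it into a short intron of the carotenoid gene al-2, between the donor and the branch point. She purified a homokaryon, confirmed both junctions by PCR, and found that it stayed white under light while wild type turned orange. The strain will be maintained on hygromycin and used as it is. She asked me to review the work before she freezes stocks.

Freeze the strain as built. Insertion site becomes a concern when Cre must later restore a gene, because the loxP left in a short intron can impair function despite intact splice signals. A site just upstream of the start codon is then preferable, although labs report mixed results and excisants should be checked against wild type. Her strain keeps its whole cassette, so no recovery is required. She needs only loss of colour and correct targeting, and she has confirmed both.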